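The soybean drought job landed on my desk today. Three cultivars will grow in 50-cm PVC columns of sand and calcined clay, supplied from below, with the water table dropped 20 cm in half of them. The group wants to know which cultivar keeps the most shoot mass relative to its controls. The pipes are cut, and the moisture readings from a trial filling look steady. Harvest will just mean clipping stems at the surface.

First I will line all the columns, even the borders, with polyethylene tubing left open underneath for wicking. Although I am only clipping shoots, bare PVC can leave soybean small and shallow-rooted, which would compromise the very controls I divide by. This is known from just one system, without an explanation, and replicated lined and unlined columns would show whether ours behaves likewise.

Those steady readings do not clear the clay, either. Some clay wicks nicely while plants develop dead spots and die young, so ours must carry soybean to maturity before I commit.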